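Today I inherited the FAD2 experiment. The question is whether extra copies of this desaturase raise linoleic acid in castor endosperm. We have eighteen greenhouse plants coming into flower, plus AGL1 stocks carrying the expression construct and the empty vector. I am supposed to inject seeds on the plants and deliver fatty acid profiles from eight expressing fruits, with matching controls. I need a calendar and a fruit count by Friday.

My first instinct is to get FAD2 in before any oil is laid down. But the seeds must live another 20 days, and those injected 20–30 days after pollination nearly all abort in that time, possibly because the endosperm is still dividing. At 50 days they are hardier, but synthesis is winding down. I will aim for day 40, when oil is being made fastest.

Even then, I should expect to lose half or a little more. The number to inject is the number needed divided by the product of survival and the expressing fraction. Taking survival as 0.4, and guessing that half the survivors express, I get 8 / (0.4 × 0.5) = 40 fruits per construct.

I will tag each flower at pollination. As the date approaches, I will cut open spare fruits and look for well-defined endosperm that is gaining oil and has not begun to dry. The recommended age has little independent confirmation, and our temperatures could shift it. If I have doubts, I will try 35, 40 and 45 days and take the earliest that leaves enough expressing seeds after 20 days.

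For the inoculum, I will grow AGL1 to an optical density of 0.2, spin it down, and resuspend it in an equal volume of MS containing 30 g/L sucrose and 100 µM acetosyringone. I will push a 0.33 mm needle through the attached fruit's wall into the endosperm, pierce the seed again to let pressure out, and infiltrate roughly 300 µL. These settings are workable, though not proven best. Controls get identical handling at the same age.

I will log abortions regularly, without trusting a healthy first week, and harvest 20 days after injection. Then I will verify expression and compare both fatty acids and abortion rates, since unequal losses could skew the profiles. Any rise in linoleic acid will be diluted by the oil already present.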